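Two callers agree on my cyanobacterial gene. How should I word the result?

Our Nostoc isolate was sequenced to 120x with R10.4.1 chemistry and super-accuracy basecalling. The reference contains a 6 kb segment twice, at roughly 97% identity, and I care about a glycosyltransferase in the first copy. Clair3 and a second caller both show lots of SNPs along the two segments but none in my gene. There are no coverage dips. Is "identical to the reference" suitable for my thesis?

**Best answer:** For now, use "no variants called; sequence unresolved in a variant-dense repeat." With so much variation in two long, similar segments, some reads may fit the opposite reference copy better than their own. They mix with correctly placed reads, and a true SNP can lose the support needed for a haploid call. Both callers may be misled by the same mixture, and swapped reads need not produce a dip.

The strongest way to earn "identical" is to extract reads that continue well beyond the segment into unique DNA, ideally on both sides. Check how many you have for each copy, make separate consensuses, and compare them with the reference. An assembly spanning both loci is another route.

Look at allele fractions before and after that selection. Mismapping produces splits well beyond the noise in single-copy genes, and these should disappear among anchored reads. If they survive, suspect a third copy or a second strain.

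Also run Medaka with the appropriate basecaller model. It can rescue such SNPs, although this is sparsely documented, so test its answer against your consensuses.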